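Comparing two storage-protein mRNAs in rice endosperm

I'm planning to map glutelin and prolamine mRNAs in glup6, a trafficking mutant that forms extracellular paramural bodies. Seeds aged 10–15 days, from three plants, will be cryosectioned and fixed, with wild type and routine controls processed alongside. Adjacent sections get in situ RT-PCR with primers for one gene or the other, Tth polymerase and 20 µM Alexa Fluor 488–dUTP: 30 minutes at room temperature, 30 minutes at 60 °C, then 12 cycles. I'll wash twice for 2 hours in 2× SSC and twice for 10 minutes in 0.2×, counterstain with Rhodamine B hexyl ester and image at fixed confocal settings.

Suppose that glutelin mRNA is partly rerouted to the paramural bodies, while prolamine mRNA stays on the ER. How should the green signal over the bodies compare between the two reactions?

I first wonder whether free fluorescent nucleotide could stick to these dense, protein- and wall-rich bodies. At 20 µM it starts far above the amount incorporated, so washing matters. But a roughly 1 kDa molecule crosses a section some 20 µm thick in seconds to minutes, even with hindered diffusion, against more than four hours of washing. The dye and nucleotide are also anionic and water-soluble. Any tightly bound residue would appear in both reactions, so it could hide the difference only by rivalling the specific signal, and could not create a glutelin preference. A no-primer section would show its size.

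Could amplification flatten the contrast? Twelve cycles give at most about 4,000-fold gain, and probably far less in fixed tissue. These abundant messages might approach a local plateau on the ER, but that would not supply prolamine template to the bodies. Some product may diffuse, though with so few cycles I'd expect a weak haze rather than concentration in the bodies.

I therefore expect the bodies to be clearly greener with glutelin primers and near control background with prolamine primers. Both reactions should still label ER inside the cells, confirming that the prolamine reaction worked.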